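In Phoenix semi-automated testing with standard media, some carbapenem-resistant Enterobacterales and Pseudomonas aeruginosa test susceptible to ceftazidime-avibactam (minimum inhibitory concentration ≤8/4 mg/L) despite making a working metallo-β-lactamase (MBL). Avibactam does not inhibit these class B enzymes, so it is tempting to exclude them after a susceptible result. That misses some producers of the MBLs VIM and NDM. Confirmation by broth microdilution still misses some VIM producers.

Standard Phoenix and Micronaut-S microdilution broths contain about 0.02 mM zinc, too little for some producers to test resistant. Other features of the method and broth also matter. Some susceptible carriers instead have a broken gene, so check enzyme activity before blaming zinc.

The share of gene carriers testing susceptible varies by collection, from none to roughly a quarter. The highest rates, in NDM-positive Klebsiella pneumoniae, are unexplained. Whether low zinc hides resistance with other platforms, broth brands, disks, gradient strips or the MBL IMP isn't established, so check regardless of species or method:

1. Before relying on a susceptible result in a carbapenem-resistant isolate, test for NDM, VIM and IMP. PCR is a workable method; without it, try a lateral flow assay first. If negative, report as usual, within the assay's coverage. If positive, flag the susceptible result as unreliable, tell the treating team and check activity.

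2. Check activity with the EDTA-modified carbapenem inactivation method, which detects working MBLs that both susceptibility methods miss. Incubate 10 µg meropenem disks for four hours in tryptic soy broth suspensions of the isolate with and without 5 mM EDTA, then for 18 hours on a lawn of E. coli ATCC 25922. A small or absent inhibition zone without EDTA shows carbapenemase activity. In that case, a zone at least 5 mm larger with EDTA indicates a working MBL.

3. If no MBL activity shows, keep the flag. Consider masking by a coexisting serine carbapenemase, and sequence for a broken gene, such as truncated NDM. Confirm apparent defects, which can be sequencing artifacts.

4. If the MBL works and you want to know whether zinc contributes, retest with and without added zinc sulfate at several doses from 0.0682 to 0.1706 mM. Include replicates, control strains and growth controls. On Phoenix and Micronaut-S, this reveals resistance in most such isolates, but continued susceptibility does not exclude an MBL. Keep supplemented results out of routine reports, for which they are unvalidated.

If an isolate already tests resistant, report it without a zinc retest. If direct gene and activity tests show a serine carbapenemase such as KPC or OXA-48-like and no MBL, read the susceptible result as usual. Until you have tested directly, keep MBLs on the list.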